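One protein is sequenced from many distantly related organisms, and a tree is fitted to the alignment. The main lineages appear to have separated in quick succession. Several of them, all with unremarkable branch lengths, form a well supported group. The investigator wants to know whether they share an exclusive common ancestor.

Brief shared history leaves few shared changes. Afterward, fast lineages converge by chance while slow ones keep ancestral residues. Joining the fast therefore strands the slow together, even with high support. It follows that such a group should be predictable from divergence alone.

So rank sequences independently of the tree, by unique substitutions at nearly invariant columns and by how often added random sequences join them under parsimony. Remove the most divergent and rerank about four times, because extremes conceal moderate cases. A group that consistently ranks slowest may be real, but needs evidence from other genes.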